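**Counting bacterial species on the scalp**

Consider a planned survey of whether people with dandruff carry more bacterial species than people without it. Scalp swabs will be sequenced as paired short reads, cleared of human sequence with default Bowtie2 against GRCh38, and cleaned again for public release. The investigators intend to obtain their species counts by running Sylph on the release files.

Most people would first compare profiles before and after the extra cleaning, and accept a small Bray-Curtis dissimilarity as evidence that nothing changed. That measure gives little weight to scarce species. In default-cleaned nasal data, strict refiltering leaves composition almost intact while eliminating around two-thirds of Sylph's detections per sample. The effect is not established for the scalp, so use the nasal procedure as a starting point and measure it.

Prepare release files with Bowtie2 `--very-sensitive-local` against T2T-CHM13, treating mates as unpaired and rejecting both if either aligns. Profile 5 to 10 scalp samples identically with and without this pass, and compare the numbers of species directly.

Any species that disappear could be genuine or spurious. As a first test, map the rejected reads to T2T-CHM13 and a few of those species' genomes. Only a better match to the bacteria, spread across their genomes, warrants preferring the default-cleaned counts. Finally, process both groups with one filter, and record its settings and reference alongside the results.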